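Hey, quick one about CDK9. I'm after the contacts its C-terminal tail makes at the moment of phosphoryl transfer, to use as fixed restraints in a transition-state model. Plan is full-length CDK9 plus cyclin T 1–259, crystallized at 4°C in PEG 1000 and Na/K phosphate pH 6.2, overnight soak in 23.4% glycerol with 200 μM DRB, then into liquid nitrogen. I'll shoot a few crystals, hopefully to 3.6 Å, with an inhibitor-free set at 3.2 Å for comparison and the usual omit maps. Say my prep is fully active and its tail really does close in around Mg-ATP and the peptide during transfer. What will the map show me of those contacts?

Start with what will be in the crystal. DRB occupies the adenine pocket, but it has no triphosphate, and you have added neither magnesium nor peptide. If the tail closes around Mg-ATP and peptide during transfer, much of what it grips is absent. Your inhibitor-free crystals lack those partners too, so the comparison tells you what DRB binding does. Full activity in solution doesn't make either crystal a catalytic complex.

Could DRB and the lattice force a wholly artificial tail conformation? Possibly, since a soak only permits movements that the packing tolerates. But ligands often stabilize conformations a protein already samples, so a tail folded over the site could well resemble a real closed state. I wouldn't discard it on those grounds. The trouble is that a shift of an ångström or two, or a different side-chain rotamer, would spoil a fixed restraint, and such changes are quite likely when ATP and peptide replace DRB.

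Resolution is the other limit. At 3.6 Å, a partly ordered tail may give you a backbone path and a few bulky side chains, with uncertain sequence register. Coordinate errors could be roughly half an ångström or worse, and you won't reliably see waters or hydrogen-bond geometry. Omit maps can support the presence of density, but cannot supply that detail.

So the map won't show you the contacts at phosphoryl transfer. At best, expect DRB at the hinge and part of the tail ordered nearby, with the rest invisible. Use that as a starting hypothesis, without fixed restraints. To get closer, try co-crystallizing with Mg-ADP, peptide and a transfer mimic such as magnesium or aluminium fluoride, preferably out of phosphate buffer, aiming for roughly 2.5 Å or better. Then test candidate contacts by mutation and kinetics, and leave the tail flexible in your model until you have that evidence.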